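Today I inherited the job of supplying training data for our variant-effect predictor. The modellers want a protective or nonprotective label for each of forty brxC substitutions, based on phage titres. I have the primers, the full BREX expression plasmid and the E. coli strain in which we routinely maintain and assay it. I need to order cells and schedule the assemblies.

Those labels depend on the first host. A standard cloning strain can favour broken operons, which would teach the predictor that harmless substitutions destroy protection. I will therefore make our assay strain competent and transform the assemblies straight into it, since it keeps the system intact and active. No variant gets a label until its whole plasmid is sequenced. The evidence for host intolerance is narrow, so I will rebuild wild type alongside as a check. If that also returns with assorted inactivating changes, I will revisit the host before picking more colonies.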